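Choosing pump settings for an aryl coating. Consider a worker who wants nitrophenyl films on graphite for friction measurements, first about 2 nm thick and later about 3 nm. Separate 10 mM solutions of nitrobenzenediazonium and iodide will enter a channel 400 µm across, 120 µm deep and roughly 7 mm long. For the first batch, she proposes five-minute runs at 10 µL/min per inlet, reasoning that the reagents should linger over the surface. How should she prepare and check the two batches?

Her proposed setting will give only half the thickness she wants. In runs lasting several minutes, 10 µL/min per inlet produces a monolayer of about 1 nm, and so does 600 µL/min. An intermediate flow produces about 2 nm in the middle of the channel. Slow flow draws nearly level only after about an hour.

First, set each inlet to 50 µL/min. This is the choice that matters most. The channel holds about 0.34 µL, so the combined flow of 100 µL/min gives a residence time near 0.2 seconds. A neighbouring setting might do slightly better, but this one outperforms both extremes in short runs.

Second, control thickness through duration. Five minutes gives about 2 nm on the centreline, halfway along. Growth is slower after the first layer, and 3 nm requires about two hours, or 6 mL of each solution.

Third, consider whether holes matter. An hour at intermediate flow leaves holes tens of nanometres wide. Where continuity takes priority, an hour at 10 µL/min gives a dense film of about 2 nm with none visible by atomic force microscopy (AFM).

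Fourth, rinse and dry each sample, scratch through to bare graphite, and measure the step by AFM. Use the same position every time, because at intermediate flow the film thickens and then thins along the channel and is thinnest on the iodide side. The Raman D/G ratio remains nearly constant across such variations and cannot replace this measurement.

Fifth, recheck the flow after any change of salt, concentration, surface or channel, since the best setting may move. Run the current flow, one fifth of it and about four times it, in duplicate for the intended duration, and measure thickness and hole coverage. Keep a flow that wins by more than the duplicate spread, and otherwise decide on coverage and reagent use.

For these two batches, she should use 50 µL/min per inlet, running the first for five minutes and the second for two hours.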